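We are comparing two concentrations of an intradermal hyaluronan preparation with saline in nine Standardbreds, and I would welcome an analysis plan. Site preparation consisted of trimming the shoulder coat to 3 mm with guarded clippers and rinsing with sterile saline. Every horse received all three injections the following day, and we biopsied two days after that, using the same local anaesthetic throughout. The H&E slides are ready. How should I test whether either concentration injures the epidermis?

You can use a standard comparison within horses, with saline as the baseline. I would hesitate if the shoulders had been shaved and scrubbed with antiseptic three days before sampling. That can leave microscopic ulcers and dermatitis in skin that appears recovered, so that damaged controls obscure an epidermal effect. Your guard kept the blades off the skin, and you only rinsed it, so that source of injury is absent.

Have someone code the slides, and define your grades before reading them. Score the epidermis, papillary dermis and reticular dermis separately, recording the presence and extent of any ulcers. After decoding, compare each concentration with the saline site from the same animal. A sign test suits paired ordinal grades, with the horse as the unit and an allowance for making two comparisons. Show the individual scores as well.

Damage consistently above the saline level can be attributed to the hyaluronan preparation. If the epidermis is intact throughout, report that no injury was detected at these concentrations at two days, noting that nine horses cannot exclude uncommon reactions.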